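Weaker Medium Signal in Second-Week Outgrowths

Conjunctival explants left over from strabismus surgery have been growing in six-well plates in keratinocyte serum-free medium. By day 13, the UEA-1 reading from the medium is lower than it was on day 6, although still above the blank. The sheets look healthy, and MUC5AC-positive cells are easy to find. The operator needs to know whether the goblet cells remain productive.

Likely cause: Synthesis may already have ceased. Residual mucin can keep cells stainable and go on entering the medium.

Check: Set up a repeat, saving uncultured epithelium from the same patient as the benchmark. At one and two weeks, determine how much MUC5AC message and high-molecular-weight protein (about 500 kDa or more) survive. Track intracellular and released mucin too, per microgram of cell protein, using identical collection periods.

Action: Accept cultures that sustain all four. Reject those whose message has vanished despite working PCR controls, even when they stain brightly.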